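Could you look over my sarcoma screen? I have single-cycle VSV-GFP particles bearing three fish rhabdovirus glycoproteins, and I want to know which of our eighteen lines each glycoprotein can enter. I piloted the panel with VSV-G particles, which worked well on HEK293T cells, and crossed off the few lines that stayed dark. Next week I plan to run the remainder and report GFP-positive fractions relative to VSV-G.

A VSV-G signal requires both entry through VSV-G and a working core inside the cell, so a dark well cannot tell you which failed. Your crossed-off lines might readily admit another glycoprotein.

Restore them and run all four envelopes on all eighteen lines, alongside dose-matched envelope-free particles. Reproducible signal above background from even one test glycoprotein establishes that a line can report entry. If nothing works, call that line unresolved.

Express each stock's titre relative to its own titre on HEK293T, after confirming susceptibility there. Using VSV-G as the denominator would turn poor control entry into apparently strong test entry.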